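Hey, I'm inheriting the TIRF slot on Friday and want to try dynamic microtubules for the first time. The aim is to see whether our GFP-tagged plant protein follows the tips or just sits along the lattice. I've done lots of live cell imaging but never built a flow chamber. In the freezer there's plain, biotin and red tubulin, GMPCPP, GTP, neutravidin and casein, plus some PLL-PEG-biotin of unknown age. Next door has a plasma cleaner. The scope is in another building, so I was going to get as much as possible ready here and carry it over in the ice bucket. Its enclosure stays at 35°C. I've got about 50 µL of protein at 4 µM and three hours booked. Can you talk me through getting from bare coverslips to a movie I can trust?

Grow red microtubules from biotinylated GMPCPP seeds, and carry the seeds and chambers at room temperature, because ice depolymerizes seeds. Tubulin and your protein go on ice. You'll also need BRB80, methylcellulose and an oxygen scavenger (glucose, glucose oxidase, catalase and DTT).

Before Friday, incubate 20 µM tubulin (70% plain, 15% biotin, 15% red) with 1 mM GMPCPP in BRB80 for 30 minutes at 37°C. Pellet warm at about 100,000 g for five minutes and resuspend in warm BRB80. Plasma clean slides and coverslips for three minutes, then join them with double-sided tape to make 3 mm channels holding about 10 µL.

Flow in 0.1 mg/mL PLL-PEG-biotin for 20 minutes, then 1 mg/mL casein and 0.1 mg/mL neutravidin for five each, washing between steps. Wick with filter paper, never admit air, and transport in a humid box. Test seed binding beforehand on any fluorescence scope. If few stick, replace the old PLL-PEG-biotin or borrow biotin-BSA.

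At the scope, add seeds diluted about 1:200 for five minutes and wash warm. Freshly mix 12–15 µM tubulin (5% red), 1 mM GTP, 50 mM KCl, 0.2 mg/mL casein, 0.1% methylcellulose and scavenger in BRB80. Spinning the tubulin and protein cold before leaving removes bright aggregates. Warm 30 µL briefly, flow it in, seal, and wait five minutes. Image both colors every two seconds for ten minutes, at around 100 ms and low power.

Confirm growth without your protein first, raising tubulin to 20 µM if necessary. That movie also checks bleed-through. Then try 10, 50 and 200 nM protein in fresh channels, which uses only a few microliters.

On kymographs, tip tracking appears as a bright edge following growth, while lattice binding fills the shaft. Trust the lowest concentration with clear signal, since excess tip tracker also coats the lattice. If nothing binds, drop the KCl. Borrowed EB1-GFP makes an excellent positive control.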